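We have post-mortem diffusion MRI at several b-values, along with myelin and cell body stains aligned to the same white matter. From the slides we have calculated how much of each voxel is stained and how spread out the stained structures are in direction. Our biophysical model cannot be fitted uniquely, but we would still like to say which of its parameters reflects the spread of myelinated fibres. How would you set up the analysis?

Build it around one regression containing every stain metric. White matter with widely spread fibres is often myelin-poor, so a slope on spread alone carries density too. The two effects look alike apart from a slight change in the spherical mean. Where they are strongly anticorrelated, expect that slope to point confidently to extra-axonal space displacing axons.

1. Reduce every shell to its l=0 and l=2 invariants, Y.
2. Fit Y = Xβ, where X holds an intercept plus centred density and dispersion from both stains.
3. Scale the myelin dispersion coefficients by its 0.1th to 99.9th percentile range, giving Δy. Bootstrap its covariance C.
4. Simulate about 20,000 plausible tissues to learn each candidate's derivative mean μ and covariance Σ, given the baseline. Trade fractions in pairs.
5. Evaluate Δy ~ N(aμ, a²Σ + C), integrate over change size a in both directions, and convert to probabilities.

Validation is still limited, so rerun with spread alone, where a changed winner reveals shared variance. Also overlay predicted and observed patterns, and call the result unexplained if none agrees.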